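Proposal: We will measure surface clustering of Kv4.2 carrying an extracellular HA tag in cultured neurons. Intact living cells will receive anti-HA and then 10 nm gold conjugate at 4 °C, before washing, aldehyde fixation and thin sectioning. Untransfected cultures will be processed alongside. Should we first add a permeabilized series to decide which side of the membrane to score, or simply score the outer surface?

Review: Nonspecific sticking of gold is the obvious concern, and the untransfected cultures will reveal it. More interesting is that the scoring side comes from a topology diagram. Such predictions can fail in fixed tissue: K57/1, raised against an extracellular Kv4.2 loop, specifically labels the cytoplasmic side in aldehyde-fixed rodent amygdala, where an outside-only rule would discard real signal.

The reason is unknown, but any labeling from within requires that the reagents get inside. Yours meet intact cells, at a temperature that arrests endocytosis, and the excess is washed away before fixation. Only the outer surface is available to them.

The labeled side has to be established for each antibody and preparation, and here your order of steps establishes it. Omit the permeabilized series and measure clustering along the outer surface.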